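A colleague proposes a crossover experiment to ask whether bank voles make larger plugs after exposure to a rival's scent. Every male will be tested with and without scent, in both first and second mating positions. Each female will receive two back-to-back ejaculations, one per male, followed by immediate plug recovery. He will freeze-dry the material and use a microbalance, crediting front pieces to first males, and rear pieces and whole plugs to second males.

The assignment rule needs to change. On this schedule, expect about three quarters of plugs to contain only second-male material and the rest to be mixed. When a mixed plug divides, the front piece, at the cervix, holds protein from both males and the rear piece only from the second. Some whole plugs are also mixed. Rotating the mating order will not make these weights individual measurements.

I recommend determining origin chemically, as one defensible option. One member of each pair should spend at least 40 days on a diet with half its lysine carbon-13 labelled, and his partner on an unlabelled equivalent. Single matings should confirm full labelling. Material from both ends of every plug or piece should then be digested with trypsin for mass spectrometry. With H and L as the heavy and light signals of an abundant plug peptide containing one lysine, the labelled male's share is H / [0.5(H + L)]. Other peptides should be checked for agreement. The result applies to the protein in that sample and cannot partition the plug's dry weight.

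Plugs shown to have one source can be credited to that male. Mixed plugs should be counted in the report and kept for retention analyses, with both individual masses left missing.

Plug size can be estimated separately from single matings after at least seven days' rest. Seminal vesicle mass is another index, once shown to track plug weight in this colony, although one terminal gland weight cannot follow a male across treatments. Neither reveals his part of a mixed plug.

Without labelled animals, he should begin by comparing results with split plugs assigned by position and with them removed, stating the exclusions and treating retention as unconfirmed. I would not count on this to remove the error, and it overlooks intact mixtures. Conflicting results would call for labelling or single matings.

I would approve the crossover with rested single matings for the scent comparison, and labelling for any double matings he keeps.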